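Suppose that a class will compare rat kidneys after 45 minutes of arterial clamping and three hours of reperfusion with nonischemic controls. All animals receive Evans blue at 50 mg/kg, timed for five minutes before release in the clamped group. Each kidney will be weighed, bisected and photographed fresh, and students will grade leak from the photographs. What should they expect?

Judging protein escape by a dye's colour calls for care, because a label can fade from view as a specimen is prepared. In thin paraffin sections of such kidneys, leaked Evans blue can be invisible by brightfield, and albumin must be mapped by immunostaining. The suggested explanations require either a very short light path or passage through processing fluids.

These students, however, will look at fresh halves. The tissue is millimetres deep and has met no solvent, so neither condition is present, and colour is a sound guide to gross leak.

They should expect dark blue parenchyma in injured kidneys, and blue vessels against pale cortex in controls. Injured kidneys should also be heavier relative to body weight. The class can grade the photographs as planned, reading diffuse blue as leak.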